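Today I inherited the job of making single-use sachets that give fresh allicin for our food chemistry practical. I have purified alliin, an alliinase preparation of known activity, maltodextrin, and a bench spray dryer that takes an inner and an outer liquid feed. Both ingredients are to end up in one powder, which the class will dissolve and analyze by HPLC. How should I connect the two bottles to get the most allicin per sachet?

I am tempted to tuck the enzyme inside, but maltodextrin and an outlet no hotter than 50 °C should protect it well enough. What I really have to prevent is reaction in flight. The center of a droplet stays liquid longest, and alliin, being small, can probably reach any enzyme there and be used up. That would waste upward of a fifth of my allicin.

I will therefore connect alliin to the inner feed and alliinase to the outer. The result should match a blend of separately dried powders at identical loadings.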